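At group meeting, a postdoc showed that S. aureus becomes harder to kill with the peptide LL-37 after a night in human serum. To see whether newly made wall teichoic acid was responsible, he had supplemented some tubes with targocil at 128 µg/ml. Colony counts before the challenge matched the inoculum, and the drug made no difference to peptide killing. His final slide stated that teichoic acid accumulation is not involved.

That conclusion is premature, because targocil can leave D-alanylated teichoic acid elevated in serum despite its broth potency. He should repeat the incubation with the first-step TarO inhibitors tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml), used separately and confirmed as sublethal. From equal cell numbers, he should quantify polymer on alcian blue-stained native gels and D-alanine enzymatically, alongside broth and serum-only controls. Peptide killing becomes interpretable once (inhibitor − broth)/(serum − broth) is near zero for both readouts. Those doses have limited validation, so his own measurements must decide.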